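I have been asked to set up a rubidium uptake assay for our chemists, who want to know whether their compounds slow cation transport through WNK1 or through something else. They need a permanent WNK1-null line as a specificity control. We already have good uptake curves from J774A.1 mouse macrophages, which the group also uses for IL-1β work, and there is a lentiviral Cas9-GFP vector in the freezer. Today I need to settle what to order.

The IL-1β work tells me that these cells have a working NLRP3 inflammasome, which makes them a doubtful parent. WNK1 responds to falling chloride by activating cotransporters that bring chloride and potassium back in. Without it, ion loss goes further and favors NLRP3 activation, so nulls probably die by pyroptosis. I could clone for weeks and recover only wild types and heterozygotes. Picking early or saving small colonies would leave that pressure in place.

Does my assay need the inflammasome? Rubidium uptake does not, so my plan is as follows.

1. I will obtain immortalized macrophages lacking NLRP3, ASC or caspase-1 and repeat our baseline curves. If the chemists need J774A.1, I will remove ASC first and confirm that LPS plus nigericin no longer releases IL-1β.
2. I will deliver Cas9-GFP with guides against Wnk1 exon 1, sort green cells and plate them singly.
3. I will screen 30–40 clones, expecting roughly a fifth to be null. For null frequency p, the chance of at least one among n clones is 1 − (1 − p)^n. My first screen will give me a better p.
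4. I will verify candidates by sequencing and immunoblot, using a gradient gel and overnight cold transfer because WNK1 is large.
5. I will test the compounds on nulls and control clones from the same deficient parent, checking LDH release so that leaky cells do not pass for poor transport.

Should anyone later want cytokine data, I would immortalize macrophages from floxed Wnk1 CreERT2 mice, expand them, and give 4-hydroxytamoxifen for 48 hours at a dose set by immunoblot. I would then assay promptly beside treated controls.

The evidence for this barrier is limited, the deaths are inferred, and I cannot be sure it applies to J774A.1. Editing our current stock in parallel and comparing genotypes would let me check.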